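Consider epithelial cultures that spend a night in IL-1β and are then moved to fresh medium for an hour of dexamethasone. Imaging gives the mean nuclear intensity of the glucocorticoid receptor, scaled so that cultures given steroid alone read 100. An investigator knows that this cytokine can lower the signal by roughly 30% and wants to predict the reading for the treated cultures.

The cells experience two media. Let P and C equal 1 when cytokine is present before and during the challenge, respectively, and 0 otherwise. Then the signal is N = 100 + aP + bC + iPC.

Either exposure alone does little, so a and b are near zero, leaving N ≈ 100 − 30PC. Fresh steroid-only medium sets C to zero and predicts about 100. Re-add cytokine to expect 70.

These coefficients rest on one lung line, so run all four combinations and estimate i = (continuous − pretreatment only) − (co-treatment only − steroid only).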